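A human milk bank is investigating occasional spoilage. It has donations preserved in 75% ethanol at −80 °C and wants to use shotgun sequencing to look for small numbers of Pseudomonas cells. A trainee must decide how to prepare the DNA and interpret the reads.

These samples contain both abundant human DNA and a preservative that damages membranes.

Question 1: Does the ethanol force the trainee to extract total DNA?

No. Ethanol-stored bacteria can still protect enough DNA to survive host lysis and nuclease treatment. Depletion is the better starting point, since total extraction yields mostly human reads and may miss scarce cells.

Question 2: How should the trainee proceed?

Spin 4 mL of the thawed mixture at 16,000 × g, discard all the liquid and resuspend in 200 µL of PBS. Complete HostZERO depletion, then bead beat for 3 minutes at 50 Hz in a precooled mill. Tolerance is unproven for Pseudomonas, so first test portions with and without depletion, including unspiked milk and milk spiked before preservation.

Question 3: Would more Pseudomonadaceae reads prove success?

No. Kit reagents can supply that family's DNA, which stands out once human DNA is gone. Sequence each kit's blank, confirm Kraken2 hits by BLAST, and keep depletion only if target reads per million climb clearly beyond both undepleted and background levels.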